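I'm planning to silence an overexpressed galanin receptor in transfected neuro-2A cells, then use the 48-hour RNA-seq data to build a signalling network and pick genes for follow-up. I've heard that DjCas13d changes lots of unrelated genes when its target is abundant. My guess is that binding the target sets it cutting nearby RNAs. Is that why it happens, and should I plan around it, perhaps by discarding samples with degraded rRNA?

Yes, plan around it. In that system, DjCas13d aimed at an abundant message typically alters hundreds of other genes, any of which could become a false node in your network.

Bystander cutting is the likeliest explanation, but it isn't settled. The cell's reaction to target-bound enzyme might also produce many of the changes. Either way, your filter won't protect you, since the disturbance can occur with normal-looking rRNA.

What helps most is starting with hfCas13d, which alters far fewer genes at roughly the same knockdown. Reports from other groups are mixed, so confirm that in your hands. Transfect at least three replicates of each enzyme with the same receptor spacer and with a non-targeting one, using the appropriate direct repeat. Include mCherry as an independent gene. After 48 hours, measure receptor mRNA by qPCR and reporter loss against each enzyme's control.

If hfCas13d silences too weakly or lowers mCherry more, compare both by RNA-seq before changing enzymes. If it passes, build the network from its data and verify your follow-up genes with siRNA.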